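An analyst identifying peptides by mass spectrometry would naturally assume that a longer list of candidates can only help. Yet each spectrum is awarded to one candidate. Doubtful predictions with the right mass can outscore the true peptide, so admitting them reduces the number of correct identifications.

A yeast engineer might likewise anchor several enzymes on fat droplets to speed up a pathway. The combination can yield less than the best enzyme anchored alone, probably because the surface is limited. In each case, newcomers take places that the useful occupant needs.

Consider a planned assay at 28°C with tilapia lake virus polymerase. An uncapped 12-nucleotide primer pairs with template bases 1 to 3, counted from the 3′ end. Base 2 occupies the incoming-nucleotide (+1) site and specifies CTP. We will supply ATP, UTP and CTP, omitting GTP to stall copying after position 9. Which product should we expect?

Product length is primer length plus last position copied, minus overlap, which gives 18 nucleotides. That sum assumes that the primer gets started, however, and two components here need the same place. Such contests tend to exclude the less securely held one.

The +1 site corresponds to the spectrum or the droplet surface, and CTP to the newcomer. The primer is vulnerable because the enzyme sequesters base 3. It extends weakly with ATP and UTP alone, but with CTP present, expect no detectable product, probably through competition. Since this enzyme makes no detectable unprimed RNA either, a sound preparation would look dead.

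Unlike a doubtful database entry, CTP cannot be discarded. Instead, let the template's position in the active site set the overlap, rather than duplex stability. Remove the primer's 3′ nucleotide so that it ends opposite +1. Run it without CTP, with CTP and with all four nucleotides. The stalled product should now appear at 11 + 9 − 2 = 18 nucleotides.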